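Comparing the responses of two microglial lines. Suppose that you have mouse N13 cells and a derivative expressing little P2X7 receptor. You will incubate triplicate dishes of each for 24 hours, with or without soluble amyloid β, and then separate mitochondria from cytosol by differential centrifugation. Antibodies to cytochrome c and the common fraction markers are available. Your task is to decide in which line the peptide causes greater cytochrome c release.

The cytosol is a poor guide here. Wild-type mitochondria give up approximately a third more cytochrome c, yet wild-type cytosol contains slightly less than the derivative's. Departure in microvesicles is the likely reason, although leakage and debris from damaged cells remain possible.

Measure the mitochondrial fraction, normalising to VDAC if the peptide leaves that marker unchanged. A reasonable working formula is percentage loss = 100 × (1 − treated/untreated), using each line's own control. Although degradation or reduced synthesis may contribute, this value exposes the difference that cytosol conceals. Rank the lines by it.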